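Side views of confocal stacks are meant to establish whether a reporter has reached cells within an epithelial sheet. Stray cells lying on top can light up too, and a flattened image counts them as members, exaggerating delivery. What I take from this is that any reading summed through depth can assign one layer's signal to another.

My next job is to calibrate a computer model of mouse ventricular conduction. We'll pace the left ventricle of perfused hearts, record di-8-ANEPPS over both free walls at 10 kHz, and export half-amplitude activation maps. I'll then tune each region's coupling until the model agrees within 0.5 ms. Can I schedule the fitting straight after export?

These maps are flattened views too. The thin right wall is my sheet, and the extra layer, this time underneath, is probably the septum. Under this pacing, upstrokes there often have a slow second phase, which is known to put half-amplitude times about 2 ms late. My model would reproduce that by weakening perfectly good coupling.

I have no side view, so I must separate the contributions in time. Before fitting, I'll schedule a pass to classify lightly filtered upstrokes and retime all sites at the derivative peak of the first fast rise. About 1 ms of error can survive, twice my tolerance, so two-phase regions will need unipolar electrode times before I tune anything to them.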